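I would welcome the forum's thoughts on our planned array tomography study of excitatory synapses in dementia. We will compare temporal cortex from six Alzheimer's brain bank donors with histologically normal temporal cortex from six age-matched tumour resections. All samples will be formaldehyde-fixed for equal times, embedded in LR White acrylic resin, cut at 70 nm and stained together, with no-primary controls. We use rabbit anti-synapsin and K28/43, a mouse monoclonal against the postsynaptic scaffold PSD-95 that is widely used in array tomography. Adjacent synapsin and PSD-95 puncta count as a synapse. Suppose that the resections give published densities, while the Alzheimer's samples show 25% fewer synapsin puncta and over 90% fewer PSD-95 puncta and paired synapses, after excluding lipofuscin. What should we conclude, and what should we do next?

My first difficulty is that the two markers disagree. If over 90% of excitatory synapses had gone, I would expect synapsin to fall by far more than a quarter, since most cortical terminals are excitatory. The paired count adds no independent support, because it must collapse whenever PSD-95 becomes undetectable. Terminals could outlive their partners, but that many orphans would be extraordinary, and I know Alzheimer's synapse loss to be generally much more modest.

Could the staining simply have failed? The resections were stained alongside and gave published densities, so the antibody and resin can work. Lipofuscin has been excluded, and the no-primary controls only reveal unwanted signal, telling me nothing about missing signal.

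What about fixation? The times are equal, but formaldehyde preserves whatever state the tissue has reached. Resections can be fixed within minutes, whereas donor cortex has been through dying and usually hours of post-mortem delay. I know that ischaemia activates proteases and packs extra protein into the postsynaptic density. Cross-linking that altered structure could bury an epitope, and resin sections offer antibodies little beyond their surface. K28/43, being monoclonal, depends on a single site, so masking or cleavage could erase its signal while the synapse remains. The rabbit antibody, if polyclonal, would be more forgiving. Wide use of K28/43 does not establish that it works in autopsy material prepared this way.

Every Alzheimer's sample is post-mortem and every control is surgical, so I cannot separate this explanation from disease. Even the synapsin deficit could partly reflect tissue source.

I think a post-mortem loss of PSD-95 detection is the likeliest reading, though I am unsure of the mechanism, and I would attribute neither figure to Alzheimer's yet. I would next stain non-demented donors from the same bank, matched for age and post-mortem delay, beside the existing samples, adding a PSD-95 antibody against a different region. If K28/43 also fails in those donors, or the other antibody restores the missing puncta, the collapse is technical. The disease comparison should then be between donors, using the antibody that works in them.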